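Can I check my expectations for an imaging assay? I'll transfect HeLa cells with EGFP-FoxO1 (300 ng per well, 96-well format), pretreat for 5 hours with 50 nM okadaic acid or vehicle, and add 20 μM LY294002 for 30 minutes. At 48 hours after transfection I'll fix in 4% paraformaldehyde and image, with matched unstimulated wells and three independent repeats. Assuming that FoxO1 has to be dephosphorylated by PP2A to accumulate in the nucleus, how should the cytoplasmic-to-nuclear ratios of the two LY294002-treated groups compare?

LY294002 should shut down Akt signalling within minutes. FoxO1 then has to lose its existing phosphates and release 14-3-3 to accumulate in the nucleus, for which 30 minutes is normally enough. Your comparison therefore depends on how much okadaic acid slows that step.

Incomplete inhibition is worth considering, since cellular PP2A, at roughly a few hundred nanomolar, exceeds your 50 nM dose. However, the medium is a large reservoir. About 100 μl holds 5 pmol of inhibitor, whereas 20,000 cells of roughly 2 pl each contain only around 0.01 to 0.04 pmol of PP2A. Entry is slow, but five hours allows substantial accumulation, and binding is subnanomolar. To erase the difference, the remaining enzyme would have to finish the job within 30 minutes. If dephosphorylation normally has a half-time of roughly ten minutes, 80% inhibition would leave about two thirds of FoxO1 phosphorylated, against one eighth with vehicle. Residual activity is therefore more likely to narrow the gap than close it.

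This exposure can also round some HeLa cells, which blurs the compartments. Your unstimulated okadaic acid wells will reveal that, and you can score cells that remain spread.

On your assumption, the okadaic acid plus LY294002 group should have the higher cytoplasmic-to-nuclear ratio. With vehicle, LY294002 should lower the ratio markedly, probably below one, while pretreated cells should stay closer to their matched unstimulated value. A partial shift would still fit a requirement for PP2A.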